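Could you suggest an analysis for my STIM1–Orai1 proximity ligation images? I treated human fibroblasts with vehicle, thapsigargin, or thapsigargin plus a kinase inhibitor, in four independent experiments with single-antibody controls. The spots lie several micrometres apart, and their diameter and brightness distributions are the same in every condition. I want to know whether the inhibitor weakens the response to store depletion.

Count spots per cell, using one threshold per experiment set from your single-antibody controls. Counting can mislead when clustering proteins produce larger spots without producing more, as STIM1 and Orai1 sometimes do. Labs differ on this for untested reasons, so each system needs its own check of count, area and intensity. Your spots are sparse and constant in size and brightness, which makes counting appropriate. Confirm that thapsigargin raises the count over vehicle, then compare that rise with and without inhibitor, treating each experiment as one replicate.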